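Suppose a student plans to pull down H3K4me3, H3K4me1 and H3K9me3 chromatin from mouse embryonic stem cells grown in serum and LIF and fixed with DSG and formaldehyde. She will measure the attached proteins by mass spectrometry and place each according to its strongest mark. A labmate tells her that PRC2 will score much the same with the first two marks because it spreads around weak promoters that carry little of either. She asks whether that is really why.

**1. Is the labmate's explanation settled?**

No, it is only a possibility. Polycomb proteins do bind promoters without preferring those rich in H3K4me3, but broad binding over regions low in both marks has not been shown to cause the similar scores. Any tilt toward H3K4me1 could also come from coarse scoring or unequal recovery, in which case hers might run the other way.

**2. What goes wrong if the strongest mark decides?**

In these cells, PRC2 subunits score slightly higher with H3K4me1 and are labelled enhancer binders, although ChIP-seq puts them at promoters. Picking the winner hides how narrowly it won.

**3. What should she do, whatever the cause?**

She should flag all Polycomb subunits by name and calculate every protein's H3K4me3/H3K4me1 ratio in each replicate. The promoter binder Polr2a and the enhancer binder Esrrb must look different, or the pulldowns need troubleshooting. A clear H3K4me3 preference lets PRC2 keep a promoter call. If it nearly ties or leans toward H3K4me1, she should take its location from ChIP-seq, and withhold the enhancer label if she cannot check.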